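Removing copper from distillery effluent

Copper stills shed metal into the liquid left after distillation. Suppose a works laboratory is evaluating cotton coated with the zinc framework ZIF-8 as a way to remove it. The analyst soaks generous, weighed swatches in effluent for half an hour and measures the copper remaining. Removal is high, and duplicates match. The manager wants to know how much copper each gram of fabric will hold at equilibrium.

The answer requires a time course, because early uptake sets no lower bound when a sorbent transforms in the liquid. ZIF-8 can collect copper rapidly and then shed part of it, probably as the framework collapses. In copper chloride, the final uptake can lie a fifth to a quarter below the half-hour value, despite surplus sorbent and good repeatability. Laboratories do not all find this, so it must be checked in the actual effluent.

Sample at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then at 6 and 24 hours, separating the solid immediately. Obtain uptake by multiplying the fall in concentration by the liquid volume and dividing by the initial fabric mass.

Graph concentration against time. A rebound larger than the replicate scatter signals release and makes pseudo-second-order fits unreliable. Accept an equilibrium value only where several consecutive late readings agree, and describe any earlier maximum as transient.

Finally, weigh and digest used fabric to account for copper and zinc, and compare fresh and used swatches by diffraction. If the coating has changed phase, credit the capacity to the altered material.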